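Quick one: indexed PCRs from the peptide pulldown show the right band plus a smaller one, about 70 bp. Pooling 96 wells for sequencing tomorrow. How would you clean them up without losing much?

I'd pool first, then clean the pool with AMPure XP or equivalent SPRI beads. The 70 bp band is almost certainly primer dimer, and handling one tube loses less than cleaning 96 wells. Combine about 5 µl from each well and keep the rest of the plate as a backup. Equal volumes are fine if the product bands are similar. Otherwise, adjust roughly by product intensity, keeping your buffer-only controls in even if they're faint.

Take half the pool and add 1.0 volume of well-mixed, room-temperature beads, assuming your product is about 200 bp or longer. For 150 to 200 bp, use 1.2 to 1.4 volumes. Avoid the standard 1.8 ratio, which can carry over more dimer. Bind for five minutes, separate on the magnet and wash twice with fresh 80% ethanol. Dry for only two or three minutes, since cracked pellets elute poorly, then elute in 30 to 50 µl of 10 mM Tris, pH 8 to 8.5. Measure the pool volume accurately because the ratio sets the cutoff, and save the first supernatant until you've confirmed recovery. If the product is missing, adding more beads to that supernatant should get it back.

Check the result on a TapeStation, Bioanalyzer or 2% gel. If dimer is still visible, repeat the cleanup, which usually costs less material than cutting a gel. It's worth doing because leftover indexing primers encourage index hopping, and dimer inflates your concentration reading.

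If the product is under about 150 bp, or the dimer survives two rounds, use a 2 to 3% agarose gel and cut out the band under blue light. Expect to lose perhaps half, which a 96-well pool can usually spare. A Pippin Prep does the same job with less handling if you have one.

Finally, quantify by Qubit or library qPCR, and ask the facility about adding 10 to 20% PhiX if your reads start in a shared constant region.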